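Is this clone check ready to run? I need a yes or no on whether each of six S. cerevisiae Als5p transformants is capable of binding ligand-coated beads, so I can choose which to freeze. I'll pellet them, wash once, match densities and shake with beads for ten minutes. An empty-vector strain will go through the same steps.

The usual objection is that yeast might stick to the beads anyway, but your empty-vector strain covers that.

A subtler issue is that you apply force shortly before measuring, and living material can react to its preparation. Merely cutting corners into a piece of chick retina can suppress its light responses, probably through minor injury. In your yeast, one spin and gentle resuspension can increase initial binding about 1.7-fold, probably by clustering Als5p. That is why in-culture adhesion is measured on unspun cells grown in buffered medium.

This may well happen in your tubes, but it misleads only if the conclusion depends on how much undisturbed cells bind. You are asking whether a clone can bind at all. Force cannot activate an adhesin that is missing, so an enhanced positive is still a true positive. Wash as planned, and freeze the clones that bind clearly above the empty-vector strain.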